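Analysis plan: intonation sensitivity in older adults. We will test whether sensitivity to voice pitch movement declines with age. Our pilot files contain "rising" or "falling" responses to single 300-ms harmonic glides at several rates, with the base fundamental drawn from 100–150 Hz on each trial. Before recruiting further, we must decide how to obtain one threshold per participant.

Fitting pooled accuracy is the natural first choice, but it hides listeners' tendency to call high sounds "rising", including steep falls, despite the randomized base. We will therefore plot pilot accuracy against base and rate by direction, looking for opposite base slopes or deteriorating steep falls.

Thresholds will come from odd-one-out trials: a reference, then its copy and reversal in random order, all spanning identical frequencies so that height favors neither choice. We will fit each target direction separately, allowing generous lapses, and report the rate where the two accuracies' z-scores sum to 0.77.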